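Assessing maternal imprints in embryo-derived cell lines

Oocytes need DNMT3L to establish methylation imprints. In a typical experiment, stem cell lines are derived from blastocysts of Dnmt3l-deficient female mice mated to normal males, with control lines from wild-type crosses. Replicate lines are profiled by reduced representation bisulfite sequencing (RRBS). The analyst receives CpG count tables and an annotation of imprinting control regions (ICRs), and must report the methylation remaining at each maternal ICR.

An annotation gives only the approximate position of an ICR. It may represent one differentially methylated region as two intervals, or stop short of its end. Because RRBS samples small patches, a discrepancy of a few hundred bases can exclude almost every informative CpG despite deep sequencing. Boundaries must therefore be examined before scoring, and steps 2 to 4 matter most.

1. Test CpGs throughout the genome before applying the annotation. Suitable criteria are at least 20 reads in each sample, a difference of at least 25 percentage points and q ≤ 0.01.

2. Plot every covered CpG around each ICR, whether significant or not, with all gaps and flanks of 1–2 kb. Tally tested and hypomethylated sites separately for intervals, gaps and flanks.

3. Identify the imprint signature, which is about 50% methylation in controls and severe loss in mutants. Maternal-only mutants suit this purpose. Additional zygotic DNMT3L loss moderately demethylates many other sites and makes a decrease less specific.

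4. Unite intervals at one locus when the CpGs separating them carry the signature. Advance an edge to the final CpG of an adjoining run that carries it across replicates. Go no further than the signature or coverage allows, because uniform padding can dilute the score.

5. Apply the resulting boundaries to all lines. Compute 100 × methylated reads / total reads per CpG, and take the mean over all sites adequately covered in every sample, including nonsignificant ones.

6. Document each revision, giving scores and CpG counts under both definitions. Controls should remain close to 50%, and added sites should resemble those in well-annotated ICRs. A locus is unassessable only if its gaps and flanks also lack usable data. Scarcity of significant sites does not demonstrate retention.

Most intervals need no alteration, and the evidence for revision is limited to a few loci. Defining and scoring a region in the same samples may overstate loss, so important cases need independent lines or allele-specific confirmation. The new limits are working boundaries and do not map the functional element. They cannot reveal unsequenced DNA or imprints already absent from controls.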